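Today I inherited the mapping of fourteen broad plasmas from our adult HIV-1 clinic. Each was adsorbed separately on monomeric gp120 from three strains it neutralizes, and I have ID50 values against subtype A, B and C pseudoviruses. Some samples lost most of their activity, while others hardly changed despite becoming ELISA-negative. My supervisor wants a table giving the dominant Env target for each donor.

What can I actually cross off for the unchanged samples? Only the CD4-binding site becomes unlikely, and even that is provisional. The N332 supersite stays, since perhaps half of the broad plasmas that depend on it can resist monomer adsorption. Sorting by depletion would inflate my apex, interface and gp41 counts.

So all fourteen need testing against single and double supersite glycan knockouts. I need the doubles because an antibody may fall back on an adjacent glycan. I will use at least four sensitive backgrounds spanning our subtypes and calculate wild-type ID50 over knockout ID50. If titers fall consistently, I will believe that over the beads.

The same runs can include apex changes at 160, 166, 169 and 171. Leftover activity gets interface mutants and membrane-proximal peptide competition against HIV-1.

My table will show median loss and the fraction of viruses affected, with room for mixed and unmapped donors. I will also list depletion beside each knockout result, because other groups do not all see this mismatch and our cohort may not either.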